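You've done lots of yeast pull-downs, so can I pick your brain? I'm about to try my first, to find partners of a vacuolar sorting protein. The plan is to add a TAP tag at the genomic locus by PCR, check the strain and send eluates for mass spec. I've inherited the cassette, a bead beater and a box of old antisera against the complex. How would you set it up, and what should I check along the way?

I'd tag the C terminus, unless that end is functionally important, and purify an untagged strain alongside. Use 40 to 50 bases of homology, drop the stop codon and keep the tag in frame.

Watch out for those antisera: the tag's protein A binds IgG, especially rabbit, so any of them may light up your bait and mimic a partner. Test them on untagged lysate, then use them after TEV cleavage has removed protein A. A serum against the bait's C-terminal tail may miss the cleaved bait, which still carries the calmodulin-binding peptide (CBP) there, so check a blank with anti-CBP.

- Confirm both junctions by PCR, sequence the fusion and blot with peroxidase anti-peroxidase, expecting about 20 kDa extra.
- Check function by CPY secretion against wild-type and deletion strains.
- Harvest 2 litres at an OD600 of 1 to 2. Beat in 30-second bursts, cooling on ice between them, in 50 mM HEPES pH 7.4, 150 mM NaCl, 1.5 mM magnesium chloride and protease inhibitors.
- Add 0.15% NP-40 afterwards to avoid foam. If the bait pellets on clearing, try 0.5 to 1%.
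- Bind to IgG beads, cleave with TEV, bind to calmodulin resin with calcium and elute with EGTA, saving every fraction to trace losses.

Silver stain a pilot and blot for a known partner before sending three replicates with controls. If partners wash away, submit the TEV eluate instead.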